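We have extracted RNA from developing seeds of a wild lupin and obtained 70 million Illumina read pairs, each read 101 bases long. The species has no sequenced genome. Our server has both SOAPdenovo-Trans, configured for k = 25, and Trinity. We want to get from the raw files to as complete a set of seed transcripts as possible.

Each read is an imperfect copy of a transcript fragment, often deteriorating toward its end and sometimes running into adapter. Assemblers split reads into overlapping words of length k and connect them in a graph. One wrong base therefore creates up to 25 false words at k = 25.

Trimming removes false words but also true ones, which rare seed transcripts need. The best balance must depend on how well the assembler tolerates noise. Trinity and Trans-ABySS cope well, so gentle trimming gains a few genes. With SOAPdenovo-Trans at k = 25, it can forfeit about half the recoverable BUSCO genes. Graph disruption is the likely explanation, though it is unproven.

For that assembler, then, first repair what you can with Rcorrector. Remove the remainder with Trimmomatic, using adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even at the cost of a quarter of the reads.

Shorter words also need less overlap to connect. On these filtered reads, k = 21 or multiple k-mers can equal or surpass Trinity's completeness, so assemble the lupin each way and compare BUSCO scores.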